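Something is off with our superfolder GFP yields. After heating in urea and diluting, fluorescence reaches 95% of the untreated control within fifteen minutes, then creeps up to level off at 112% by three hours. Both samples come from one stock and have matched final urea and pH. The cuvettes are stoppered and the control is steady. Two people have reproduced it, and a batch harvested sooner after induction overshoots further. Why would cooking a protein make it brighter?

Most likely your stock contains misfolded protein that never made a chromophore, and unfolding gives it a second chance. Already mature molecules refold within minutes, while the rescued ones take hours to mature. The steady control suggests they were trapped, and an earlier harvest plausibly contains more of them.

I would check in this order:

1. Look for new chromophore. Denature equal amounts of control and three-hour sample in 0.1 M NaOH and read absorbance at 447 nm (extinction coefficient about 44,000 per molar per centimetre), concentrating both first if necessary. At least 12% more chromophore per protein would confirm maturation.
2. If absorbance is too weak, denature with 5 mM dithionite to reduce the chromophore, then dilute 100-fold into aerated buffer. Recovery is now limited by oxidation, so its rate should match your slow rise. Alternatively, refold without oxygen. Maturation needs it, so the slow rise should stall until you admit air.
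3. If chromophore content is unchanged, compare native absorbance spectra and size-exclusion profiles. Heating may instead be dispersing dim aggregates or shifting the chromophore from its 400 nm form to its 490 nm form.

For cleaner yields, put the stock through one unfolding and refolding cycle, let it mature overnight in air, and collect the monomer by size exclusion. The overshoot should then disappear. Use fresh urea and brief heating to limit carbamylation. Meanwhile, treat 95% as an approximate refolding yield, since it may already include some new chromophore. If maturation is confirmed, fit the slow rise as its own exponential and subtract its amplitude from the 112%.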